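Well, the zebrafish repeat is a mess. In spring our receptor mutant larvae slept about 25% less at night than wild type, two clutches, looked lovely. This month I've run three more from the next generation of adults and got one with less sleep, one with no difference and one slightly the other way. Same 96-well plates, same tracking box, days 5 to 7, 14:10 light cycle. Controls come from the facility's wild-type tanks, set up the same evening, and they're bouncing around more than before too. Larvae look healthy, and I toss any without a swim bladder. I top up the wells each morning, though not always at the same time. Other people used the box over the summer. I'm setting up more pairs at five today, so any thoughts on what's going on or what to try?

My best bet is genetic background. Your mutants and facility controls have different parents, and sleep varies enough between families to create or hide a 25% difference. The spring result may or may not survive a sibling comparison.

At five, set up heterozygote incrosses, then track the larvae blind and genotype afterwards. A plate gives roughly 24 mutants and 24 wild-type siblings. Aim for at least three clutches and compare within each. If you only have homozygous adults, outcross them today to raise heterozygotes.

The noisier controls make three other things worth checking:

- The box may have changed over the summer. Compare the light schedule, intensity and detection thresholds with a spring run, look for light leaks, and log the water temperature overnight, aiming for about 28°C.
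- Irregular top-ups change water levels and disturb the larvae. Use prewarmed water at a fixed time just after lights on, and exclude the following hour.
- Rearing may differ. Keep about 50 larvae per dish, on the same light schedule as the box.

Before five, plot the wild-type traces from all five clutches together. A shared shift since summer points towards the box, while scatter between clutches suggests parentage or rearing. If siblings show no difference in a stable box, the spring effect probably wasn't the receptor.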